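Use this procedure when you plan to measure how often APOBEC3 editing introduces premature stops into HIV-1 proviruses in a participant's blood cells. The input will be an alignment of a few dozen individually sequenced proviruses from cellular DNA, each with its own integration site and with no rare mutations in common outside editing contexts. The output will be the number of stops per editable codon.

Counting every stop overstates the number of events when several genomes have inherited one mutation. That is the likely explanation when an identical stop recurs outside editing sites among tens of plasma genomes in acute hepatitis C. Here the stops lie at APOBEC3 sites in otherwise unrelated proviruses. Editing produces matching stops independently at those sites, so the ordinary tally is correct.

1. Mark the codons at which editing can create a stop, using the participant's consensus and the neighbouring bases. Tryptophan codons are the targets to look for, because G-to-A changes convert them into stops. These codons define the denominator.

2. Record each stop with its provirus, position, substitution and surrounding bases. The context lets you distinguish the editing signature from other changes.

3. Put stops outside editing contexts in a different table. Polymerase errors and editing occur at very different rates, so a pooled figure would describe neither process well.

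4. Enter the integration sites and the absence of shared rare mutations in the analysis record. Merging edited copies requires evidence of common descent, and this input supplies none. A matching edit is not such evidence, because the enzyme favours the same sites in different genomes.

5. Count every stop at an editing site in every provirus, including identical stops at the same position. Reducing these to one per participant would erase real events and can cost you over half of the stops.

6. Add up the marked codons that are readable in each provirus, whether edited or intact. Leave out deleted or unreadable positions, since a stop could not have been observed there.

7. Divide the count from step 5 by the total from step 6. Label the result as an editing rate so that nobody takes it for a polymerase error rate, and report it with every repeat included.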